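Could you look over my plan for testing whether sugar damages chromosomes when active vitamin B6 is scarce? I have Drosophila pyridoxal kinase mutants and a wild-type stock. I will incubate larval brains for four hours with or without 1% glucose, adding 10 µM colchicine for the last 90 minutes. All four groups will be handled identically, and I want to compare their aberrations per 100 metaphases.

Add 1.7 mM tyrosine to all four groups from the start. Identical handling will not give identical arrest here. In 1% glucose, about two in five mutant mitotic cells keep their spindles despite colchicine, while your other groups lose theirs. Your key group may therefore yield fewer scorable metaphases.

Dissolve tyrosine in warm 0.7% NaCl for a final 0.31 mg/mL, cool, and add fetal bovine serum to 10%. Incubate at 25°C with your planned timing. Expect resistance to fall by roughly half. Pyridoxal phosphate also improves arrest, but it suppresses the breakage you are measuring, so keep it for rescue controls.

Watch for anaphases, which signal failed arrest, and stain parallel brains for tubulin to count the mitotic cells that still have spindles. This matters because the effect is established for only one allele.

Tyrosine does not appear to alter breakage, although the evidence is thin. Confirm this by also scoring glucose-treated mutants without it. Then calculate 100 × aberrations / metaphases for each brain and compare your groups.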